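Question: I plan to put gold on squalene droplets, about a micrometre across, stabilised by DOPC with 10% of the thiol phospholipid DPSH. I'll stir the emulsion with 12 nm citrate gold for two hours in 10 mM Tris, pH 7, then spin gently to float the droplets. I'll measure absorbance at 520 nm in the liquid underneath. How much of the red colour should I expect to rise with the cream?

Best answer: Start with what each surface presents to the other on approach. Yours have matching reactive partners, but also charges of the same sign. With few ions in between, such surfaces tend to stay apart, and groups that would readily bond never get the chance.

Every DPSH molecule brings an anionic phosphate along with its thiol, and citrate gold is anionic too. On liposomes, that is enough to leave the gold unattached. For droplets it is only a suspicion, but I'd expect a pale cream over a red liquid, which you might misread as the thiol lipid having disappeared into the oil.

Don't rely on thiols alone to collect citrate gold. Measure the droplets' zeta potential in your Tris, and if it is negative, make them positive before adding them. The liposome recipe is a sensible start: DOPC, cationic DOTAP and DPSH at 65:25:10 by mass. Confirm the new sign, try several gold ratios, and keep the highest that causes no clumping. Include a thiol-free version, as DOTAP itself can bind gold. Then spin these beside your original emulsion. If repulsion is the barrier, the positive droplets should carry much more colour upward.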